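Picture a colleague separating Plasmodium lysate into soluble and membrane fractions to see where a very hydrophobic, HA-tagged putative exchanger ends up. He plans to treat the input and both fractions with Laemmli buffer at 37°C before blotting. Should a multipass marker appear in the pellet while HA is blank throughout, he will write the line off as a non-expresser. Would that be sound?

In Plasmodium lysates, a very hydrophobic protein can yield no band after 37°C treatment yet be seen after room-temperature incubation, even when other multipass proteins are clear. His marker therefore cannot justify the verdict. Although the support is informal experience with just one protein, the extra lanes are cheap. He should reserve protease-inhibited, DNase-treated portions of the input and fractions. If HA is blank, he should add equal volumes of 2X Laemmli buffer, allow about 45 minutes at room temperature, and blot them beside untagged material before judging the line.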